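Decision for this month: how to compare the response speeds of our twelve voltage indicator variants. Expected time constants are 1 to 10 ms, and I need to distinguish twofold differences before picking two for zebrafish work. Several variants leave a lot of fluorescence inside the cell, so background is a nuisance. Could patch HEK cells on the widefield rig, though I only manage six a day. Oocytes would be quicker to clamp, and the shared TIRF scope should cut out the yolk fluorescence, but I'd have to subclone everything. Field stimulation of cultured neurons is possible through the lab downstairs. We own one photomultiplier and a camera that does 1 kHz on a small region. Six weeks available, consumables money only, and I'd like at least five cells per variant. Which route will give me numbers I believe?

Patch the HEK cells and record with the photomultiplier. Sixty cells is ten rig days, so six weeks leaves room for setup and failures. The camera is too slow for 1 ms kinetics, field stimulation doesn't control voltage, and oocyte TIRF views membrane against glass, where voltage can lag the command. A polyethylenimine cushion under the oocyte reduces that lag, but may not be enough for your fastest variants.

1. Record 24 to 48 hours after transfection at 28 °C, to match the zebrafish.
2. Choose small, isolated cells. Keep series resistance below 10 MΩ and compensate 70 to 80%, aiming for a clamp time constant under 0.1 ms.
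3. Close an aperture around clean membrane. Internal fluorescence adds noise and reduces fractional responses, but leaves time constants unchanged.
4. Step from −70 to +30 mV for 100 ms and average 20 to 50 sweeps. Filter at 5 kHz and sample at 20 kHz or more, checking detector speed once with an LED step.
5. Fit onset and recovery separately, reporting amplitudes if two components are needed.
6. Interleave variants across days, with at least two transfections each.

Collect five cells per variant, then spend the spare time on the best four. Break ties on brightness, response size and membrane targeting. The neurons downstairs are most useful for checking those finalists, since trafficking can differ from that in HEK cells.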